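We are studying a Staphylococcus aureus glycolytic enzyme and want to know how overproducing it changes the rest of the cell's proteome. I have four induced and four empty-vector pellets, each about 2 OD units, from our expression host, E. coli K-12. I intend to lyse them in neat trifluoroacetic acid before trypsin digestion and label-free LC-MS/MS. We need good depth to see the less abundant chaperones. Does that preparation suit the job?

Yes, it does. Brief acid lysis can sacrifice most peptide identifications when the cells being lysed are S. aureus, which is why that species calls for bead-beating. In your experiment only the gene comes from S. aureus. The cells are E. coli, for which acid gives depth comparable to mechanical disruption.

Add 50 µL of neat trifluoroacetic acid to each pellet, hold it at 55 °C for 5 minutes, and neutralise with 450 µL of 2 M Tris base. Then reduce, alkylate and digest all eight samples as you planned.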